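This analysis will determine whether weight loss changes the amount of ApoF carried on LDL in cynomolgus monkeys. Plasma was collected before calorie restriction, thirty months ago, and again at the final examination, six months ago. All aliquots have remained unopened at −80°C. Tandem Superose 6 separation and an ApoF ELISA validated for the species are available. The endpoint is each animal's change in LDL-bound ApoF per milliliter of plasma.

We will calculate LDL-bound ApoF at both visits as the amount in the LDL peak plus the amount in the peak near 96 kDa. In frozen human plasma, ApoF gradually shifts from LDL to that position, with roughly a fifth moving by six months and most after long storage, even in unopened tubes. Counting LDL alone would shortchange the older baseline samples and could create an apparent rise with weight loss.

Every fraction from ahead of LDL to beyond albumin will be assayed. Cholesterol and size standards will identify the peaks, and valleys in ApoF will define their limits. We will total concentration times volume over the two relevant peaks and divide by the plasma volume injected. The 470 kDa HDL-associated pool, which seems stable, will count only toward overall recovery, where losses should be below about 10%.

The supporting evidence is sparse and may not transfer to monkeys, so we will check that fresh monkey plasma lacks the 96 kDa peak. Because storage time differs between visits, reconstructed changes will remain provisional until confirmed in samples stored equally long.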